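A rise in one Fur-repressed gene can look like iron starvation when an envelope stress response is driving it. In *Vibrio cholerae* lacking its RND efflux pumps, *hutA* rises in rich medium while the Fur targets *irgA*, *tonB1* and *vibF* show no clear change. The rise depends on CpxR, the regulator of the Cpx envelope stress response. Deleting *cpxR* removes it without changing the wild-type baseline. Reading *hutA* alone would have you report an iron uptake defect and miss the regulator responsible. Be alert whenever you judge iron status from one gene in an efflux or siderophore export mutant.

The constant Cpx activation in this mutant requires synthesis of the siderophore vibriobactin. A possible explanation is that retained vibriobactin strips iron from respiratory proteins. Iron chelation can also turn on Cpx, so vibriobactin could instead act by tying up enough iron to cause a mild shortage.

1. Measure several Fur targets in the mutant and its parent, in your own medium. A workable set is *hutA*, *irgA*, *tonB1* and *vibF*. Include *cpxP* to follow Cpx activity.
2. Include a positive control to confirm that the Fur reporters respond to iron limitation. Start with about 130 µM dipyridyl for one hour.
3. Assay any elevated target in four strains: the parent, the mutant and a *cpxR* deletion of each. A rise that disappears without *cpxR* depends on Cpx.
4. Do not rely on adding iron to settle the question. Iron at 500 µM turns off Cpx in this mutant, as does deleting *vibF* to stop vibriobactin synthesis. Added iron would therefore be expected to lower *hutA* whether Fur or Cpx had raised it.

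This pattern is established for a mutant lacking all six RND pumps during exponential growth in rich medium. In low-iron medium, single-pump mutants, other export mutants or other species, run the same comparisons before trusting one reporter. If several Fur targets rise together, investigate iron limitation. If the other targets respond to the chelator but stay flat in the untreated mutant, and the lone rise needs *cpxR*, report Cpx-dependent expression and stop using that gene as your iron readout.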